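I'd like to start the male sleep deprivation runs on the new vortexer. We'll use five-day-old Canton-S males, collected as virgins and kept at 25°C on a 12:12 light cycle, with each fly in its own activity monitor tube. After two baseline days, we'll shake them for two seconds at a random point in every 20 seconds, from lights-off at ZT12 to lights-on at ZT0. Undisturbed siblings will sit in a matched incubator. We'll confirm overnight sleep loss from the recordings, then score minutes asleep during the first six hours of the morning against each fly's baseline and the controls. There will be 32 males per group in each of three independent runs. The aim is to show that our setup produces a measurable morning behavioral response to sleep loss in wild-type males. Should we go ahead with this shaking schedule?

A two-second shake placed randomly in every 20 seconds leaves gaps of well under a minute, far short of the five minutes of stillness scored as sleep. The irregular timing also makes it harder for the flies to habituate. Over a full night, I would expect that to remove most of their sleep, and your overnight recordings will give you a check on whether the new vortexer is doing its job.

The main thing I weighed is that males take a long siesta, which can leave little room for extra daytime sleep. That would worry me if you were scoring only the middle of the day. Your window begins at lights-on, though, and includes the morning activity peak, when rested males are normally awake and deprived males have room to sleep more. The later hours may add little to the difference, but because you are counting total minutes, they should not erase an early gain.

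Shaking can also jostle flies across the beam and exaggerate the apparent overnight loss. It stops at ZT0, however, so it cannot create false counts during your morning measurement. Comparing each fly with its own baseline handles individual differences and time of day, while the undisturbed siblings account for ageing and drift over the run. Two baseline days give the flies time to settle, and 32 males per group in three independent runs should be ample for a moderate rebound.

Some of the response could reflect mechanical stress or fatigue as well as lost sleep. Separating those would matter for a claim about the mechanism of sleep homeostasis, but your aim is to show that this deprivation setup produces a measurable morning response, and the design tests that directly.

I am fairly confident you will see more morning sleep in the shaken males, with most of the gain in the first two or three hours. Go ahead with the schedule as written.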